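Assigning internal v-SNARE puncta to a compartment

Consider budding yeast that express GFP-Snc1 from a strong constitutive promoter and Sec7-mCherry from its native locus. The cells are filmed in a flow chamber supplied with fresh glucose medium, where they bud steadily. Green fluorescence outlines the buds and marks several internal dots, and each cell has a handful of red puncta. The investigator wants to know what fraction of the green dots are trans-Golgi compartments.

Most people would begin by counting the green dots that coincide with Sec7, and here that is the right analysis. The choice of reporters needs rethinking in acetate-starved cells, where weakly expressed Snc1 becomes diffuse and peripheral Golgi proteins can detach. Such experiments call for Snc2 and an integral marker such as Drs2. The cells in this chamber are fed and dividing, with abundant Snc1, so both existing labels are suitable.

Align the channels using multicolor beads, and check for bleed-through with singly labeled cells. Acquire stacks through the whole cell, taking the two colors close together in time because the puncta move. Subtract background, exclude the plasma membrane, and identify the dots in each channel independently. For every cell, divide the number of green dots overlapping a red punctum by the total number of internal green dots. Summarize this fraction across independent cultures.

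Partial overlap is expected, because Snc1 also travels through other carriers as it recycles. Report the result as the distribution of overexpressed Snc1 during growth.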